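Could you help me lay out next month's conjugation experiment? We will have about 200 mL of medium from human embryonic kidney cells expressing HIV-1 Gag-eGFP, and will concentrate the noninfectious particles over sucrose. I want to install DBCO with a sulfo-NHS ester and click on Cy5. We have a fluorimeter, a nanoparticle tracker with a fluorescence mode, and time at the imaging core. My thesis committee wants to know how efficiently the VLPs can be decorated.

The usual calculation divides total Cy5 by total particles and assigns the answer to the VLPs because they are the majority. That fails in this material, where most of the dye attaches to the smaller population of co-purifying extracellular vesicles (EVs). An average of hundreds of dyes per particle goes with detectable label on only around 5% of VLPs.

Plan for a second culture from the start. Transfect it with a noncoding plasmid and process its medium alongside yours, giving you EVs without VLPs. Book the core's super-resolution microscope too, since the images will supply your efficiency.

On harvest day, take fluorescent and total counts on the tracker, and subtract one from the other to get the EV content of the Gag preparation. Adjust that preparation to 1.22 × 10^12 total particles/mL, then dilute the mock so that both stocks have equal EV concentrations.

Set up three reactions per stock, plus controls lacking DBCO. Agitate at 37 °C in PBS, pH 7.4, for 24 hours with 82.6 μM DBCO-sulfo-NHS and then for 12 hours with 35 μM Cy5-azide. Spin the particles through 30% sucrose to leave unbound dye behind, and count them again. Convert fluorescence to Cy5 molecules with a standard curve, deducting the control values.

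Now compare two ratios: all the dye in the Gag preparation over its EV count, and all the dye in the mock over its EV count. Agreement means the vesicles are enough to explain the fluorescence. At the core, record GFP and Cy5 and count how many VLPs carry dye, assigning peaks over 200 nm apart to different particles.

You should expect similar ratios and few double-positive particles. Give your committee the imaged fraction as the decoration efficiency, with the fluorimeter figure listed separately as an all-particle mean.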